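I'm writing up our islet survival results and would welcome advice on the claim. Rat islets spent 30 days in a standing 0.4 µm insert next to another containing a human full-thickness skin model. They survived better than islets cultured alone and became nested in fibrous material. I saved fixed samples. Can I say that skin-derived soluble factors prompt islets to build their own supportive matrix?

Not yet. Skin-model fibroblasts can enter an adjacent insert within roughly three weeks and build such a nest themselves, whatever the pore rating suggests. Reports are sparse and inconsistent across labs, so let your samples decide.

Stain the fixed islets and their surrounding material with a human-specific nuclear antibody, using skin model and unexposed islets as positive and negative controls. Count the wells containing human cells, and compare survival with and without them. If the surrounding material was lost during processing, say that co-culture improved survival but contact was not ruled out.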